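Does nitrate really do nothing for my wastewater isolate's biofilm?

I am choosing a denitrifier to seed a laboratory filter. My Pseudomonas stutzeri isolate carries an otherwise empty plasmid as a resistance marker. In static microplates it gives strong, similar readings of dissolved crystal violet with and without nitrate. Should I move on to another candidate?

First find out where the stain sits. Nitrate may promote attachment mainly on the oxygen-poor bottom, while an empty plasmid can swell the ring at the waterline enough to mask a doubling once everything is dissolved together. Whether your isolate behaves this way is unknown.

Repeat with the plasmid-free parent beside the marked strain, each with and without nitrate. Before adding solvent, photograph the dried wells from the side and below, and score ring and bottom separately. Compare the bottom responses. With a heavy ring, similar totals cannot rule out an effect.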